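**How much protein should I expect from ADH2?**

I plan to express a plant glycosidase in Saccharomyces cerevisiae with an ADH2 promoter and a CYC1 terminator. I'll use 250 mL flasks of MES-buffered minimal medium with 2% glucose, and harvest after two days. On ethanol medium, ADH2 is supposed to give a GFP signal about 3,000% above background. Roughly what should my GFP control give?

**Best answer**

Your benchmark comes from cells that were raised differently from yours. Cells hold on to the effects of recent feeding and crowding, so putting two populations in similar surroundings needn't make them behave alike. Cancer labs see this with B16F10 melanoma cells: let them get overcrowded and they make smaller tumours, despite good viability, probably because they've shifted to a slower-growing state.

Your yeast will end up consuming ethanol, but only after fermenting all their glucose. Expect something nearer 100% above background, about thirtyfold below your benchmark. That size is specific to this system and rests on limited data. One possible reason is that protein synthesis is already restricted by the time ADH2 starts. You could easily abandon a perfectly good enzyme over it.

Strength in ethanol-grown cells doesn't carry over to cells past the diauxic shift. For two days, start with SSA1, which climbs through the shift and peaks around 48 hours. HXT7 peaks around 24. Integrate GFP fusions of all three at one locus, include a GFP-free strain, and sample in your own medium every four hours around glucose exhaustion and onward to harvest. Put your glycosidase behind the best two and compare growth and yield.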